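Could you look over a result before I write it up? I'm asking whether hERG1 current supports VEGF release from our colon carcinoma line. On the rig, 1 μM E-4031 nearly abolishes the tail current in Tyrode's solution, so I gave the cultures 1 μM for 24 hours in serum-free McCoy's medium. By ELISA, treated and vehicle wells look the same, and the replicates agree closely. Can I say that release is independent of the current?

A concentration that silences a channel in saline can block far less in culture medium, even without serum and within minutes. Your result is inconclusive until you know how well the solution in those wells blocks. Evidence for such losses is narrow, so test E-4031 directly.

Prepare 1, 3, 10 and 40 μM in fresh Tyrode's, in McCoy's held at 37°C for 15 minutes, and in McCoy's kept on cells for 24 hours. Apply each to voltage-clamped hERG1-expressing cells, recording the tail at −120 mV after 10 seconds at 0 mV. Percentage block is 100 × (1 − tail with drug / tail in the matching drug-free solution).

If 1 μM still blocks strongly after 24 hours, keep that dose, and your null counts against a role for the current. Otherwise, repeat the ELISA with doses reaching one that does, and see whether VEGF per cell follows block. At raised doses, include a second blocker, another secreted product, and a line with related EAG channels but no hERG1, whose secretion should stay unchanged.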